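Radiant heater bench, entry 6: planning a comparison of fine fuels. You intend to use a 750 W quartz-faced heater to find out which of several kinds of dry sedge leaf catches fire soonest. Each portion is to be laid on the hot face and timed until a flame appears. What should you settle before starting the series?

**Risk:** There may be nothing to time. On a 500 W epiradiator, grass touching the disc flames immediately, as seen informally.

**Remedy:** For South African grasses on that instrument, 2-mm wire mesh fixed 1 cm up, reading 370–400 °C when empty, gives 0.2 g samples species-dependent delays of about one to four seconds. Start there, since transfer to sedges at 750 W is unproven.

**Check:** Film about five samples each of your driest and wettest leaves in both positions. Keep direct contact if its delays are repeatable and clearly outlast loading. If leaves flame on touching, use the mesh.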